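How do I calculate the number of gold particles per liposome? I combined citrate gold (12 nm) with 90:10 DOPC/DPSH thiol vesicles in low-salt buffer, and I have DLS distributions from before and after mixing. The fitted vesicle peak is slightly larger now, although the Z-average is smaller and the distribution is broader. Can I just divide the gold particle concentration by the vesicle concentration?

That division assumes attachment, and your gold is probably free. Unbound particles lower the Z-average and broaden the distribution, even while the fitted vesicle peak moves up. The phosphate in DPSH leaves the bilayer anionic, which keeps citrate gold away from the thiols.

Start again with positive vesicles, using roughly 65:25:10 DOPC/DOTAP/DPSH by mass, and verify their charge before mixing. Look for a rising Z-average and one narrow population. Even that does not establish full coverage, so measure any remaining unbound gold and subtract it before dividing.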